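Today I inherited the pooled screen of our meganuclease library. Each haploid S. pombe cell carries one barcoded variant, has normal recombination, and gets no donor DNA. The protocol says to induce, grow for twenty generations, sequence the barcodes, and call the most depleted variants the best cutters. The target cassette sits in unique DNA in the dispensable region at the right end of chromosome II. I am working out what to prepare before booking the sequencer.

Depletion requires cut cells to die or lag, and mine may do little of either. They can shed the tip, degrade roughly 20 kb inward to a repeat, and recombine to gain a new end, leaving no target to recut. Good cutters would keep their barcode counts.

I will move the cassette to lys1, between essential genes and away from flanking direct repeats. Since evidence for this rescue is narrow, I will pilot active and dead enzymes at both positions, comparing growth with early qPCR across the site, normalized to an uncut locus.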